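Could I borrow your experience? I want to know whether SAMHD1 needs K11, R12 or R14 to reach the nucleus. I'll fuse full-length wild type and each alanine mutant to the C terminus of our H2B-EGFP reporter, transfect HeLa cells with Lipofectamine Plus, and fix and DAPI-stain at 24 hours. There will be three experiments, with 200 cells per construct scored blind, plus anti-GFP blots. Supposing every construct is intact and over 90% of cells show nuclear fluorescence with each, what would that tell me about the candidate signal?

The H2B in that reporter is what stops me. Histone H2B has its own nuclear import signals and is incorporated into chromatin, so it will carry an attached protein into the nucleus and hold it there. Would EGFP itself matter? Probably very little, since it has no targeting signal, and EGFP-SAMHD1, at roughly 100 kDa, is too large to diffuse in efficiently. With H2B attached, though, even a mutant whose own signal is completely dead should be nuclear.

So over 90% nuclear fluorescence with every construct would tell you essentially nothing about whether K11, R12 or R14 is needed. You'd expect it either way, and intact bands would just confirm that each mutant is still attached to the histone.

I'd remake them with plain EGFP, preferably on SAMHD1's C terminus to leave the candidate signal exposed, and include a deletion of residues 11 to 14. Then measure nuclear-to-cytoplasmic ratios. If wild type is nuclear and a mutant shifts into the cytoplasm, you have evidence that the residue matters.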